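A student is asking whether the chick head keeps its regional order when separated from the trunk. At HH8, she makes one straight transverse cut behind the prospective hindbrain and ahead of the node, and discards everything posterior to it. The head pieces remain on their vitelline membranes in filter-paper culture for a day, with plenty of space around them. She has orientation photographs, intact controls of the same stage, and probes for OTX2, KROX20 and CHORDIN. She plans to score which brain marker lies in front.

**1. When can marker order in a cultured explant mislead, and does that apply here?**

It can mislead when the node and streak are cut out lengthwise, leaving a slot between the left and right neural plate. If the slot stays open and the tissue can spread, the halves fold independently, collide and grow backwards into it. OTX2 may then lie behind KROX20 through movement alone. That preparation calls for pushing the edges together and burning a close barrier all round.

Her single cut runs across the axis, behind the brain. The two sides remain joined along their whole midline, so there is no slot to close. The space around the pieces is no reason to alter her plan.

**2. What steps should she follow?**

She should use the ordinary procedure. First, she clears excess yolk and saline and checks that each photograph identifies the anterior end. Next, she incubates the pieces and controls together for about 24 hours. She then fixes and stains both groups under the same conditions. For each specimen, she records whether OTX2 and KROX20 are present and, where both are, which lies anterior on the photographed axis. Finally, she compares the groups, reporting damaged specimens and missing markers separately from changes in order.

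She should expect CHORDIN in the axial tissue beneath the brain, because her cut leaves the notochord that had already formed there. That staining would not by itself mean that a node had regrown.

**3. What can she conclude if OTX2 lies ahead of KROX20?**

She can take the order at face value. It would show that the head maintains coarse regional order for a day without continued contact with the node and trunk after HH8. It would not show that the node was never needed, because the tissue was exposed to it earlier and still contains axial mesendoderm derived from it.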